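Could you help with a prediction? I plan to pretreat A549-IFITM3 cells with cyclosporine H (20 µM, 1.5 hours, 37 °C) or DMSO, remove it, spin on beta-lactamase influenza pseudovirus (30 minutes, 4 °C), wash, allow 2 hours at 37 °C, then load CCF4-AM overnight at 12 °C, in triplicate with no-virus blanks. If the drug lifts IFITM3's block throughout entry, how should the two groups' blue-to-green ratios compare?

Let's start with what turns a cell blue. Fusion delivers beta-lactamase to the cytosol, where it cleaves CCF4. IFITM3 restricts that delivery, so lifting the block should mean more cleavage. Now suppose we get a misleading ratio despite clean blanks. What could they have missed?

We might have injured the cells, since 20 µM is a substantial dose. Leaky cells lose dye, and sick cells may endocytose poorly, which a no-virus well cannot reveal. But to erase the rescue, injury would have to disable much of the monolayer or cut entry about as much as IFITM3 does. That is unlikely after just 90 minutes followed by removal, particularly as cyclosporine H lacks cyclosporine A's strong cyclophilin and calcineurin activity. Modest cell loss also largely cancels in a ratio, and serious loss would show as weak green fluorescence in drug-treated blanks.

We might also have changed dye retention, because cyclosporines can inhibit efflux pumps. However, we load hours after removal, at 12 °C, where pumping is slow. Any remaining difference should mainly affect brightness, and giving each treatment its own blank accounts for a baseline shift.

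So, with the block lifted throughout entry as you specify, we expect a clearly higher blank-corrected blue-to-green ratio with cyclosporine H than with DMSO. Complete relief should bring it towards the level of A549 cells without added IFITM3, while DMSO wells stay nearer their blanks. The fold difference depends on how strongly your line restricts entry, and will shrink if the virus dose saturates cleavage.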